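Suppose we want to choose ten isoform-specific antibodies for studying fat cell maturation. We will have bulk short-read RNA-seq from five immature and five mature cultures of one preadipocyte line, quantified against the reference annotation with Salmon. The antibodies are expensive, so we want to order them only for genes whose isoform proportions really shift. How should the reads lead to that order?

Counting and biology give variance μ + φμ². Assigning shared reads inflates this to roughly sμ + φμ². Dividing counts by s gives mean m = μ/s and variance m + φm², the usual form.

Estimate s with catchSalmon from 100 Gibbs resamples, divide, filter and normalize. The algebra guarantees no test's performance. In simulations, division controls DEXSeq's gene-level false discovery rate, barely helps DRIMSeq and worsens satuRn's rankings. Divided counts with edgeR's glmQLFit and diffSplice rank best and control that rate, though division's share is unsettled. Labs disagree, so check on matched simulated reads. Choose antibodies from edgeR's list unless another option wins.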